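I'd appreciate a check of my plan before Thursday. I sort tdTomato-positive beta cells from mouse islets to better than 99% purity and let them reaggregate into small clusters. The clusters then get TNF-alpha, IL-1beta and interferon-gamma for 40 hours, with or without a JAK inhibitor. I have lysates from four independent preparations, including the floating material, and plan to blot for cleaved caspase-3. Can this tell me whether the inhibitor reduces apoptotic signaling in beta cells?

Yes, the blot suits your question. Attribution becomes a problem when the lysate comes from whole islets. Cytokines kill both beta and non-beta cells there, and even streptozotocin goes from selective near 1 mM to killing almost everything at 1.5 mM over 16 hours. In those experiments, each population's survival has to be measured at the dose used. You sorted before treatment, so your clusters are essentially all beta cells, and a substantial cleaved caspase signal can be assigned to them.

Run the blot in the usual way:

1. Load equal protein, keeping all conditions from each preparation on one gel. Include untreated and inhibitor-only controls if you have them.
2. Image within the linear range and normalize cleaved caspase-3 to total protein.
3. Confirm that cytokines raise the signal above the untreated level.
4. Compare cytokines alone with cytokines plus inhibitor, paired by preparation, and report the effect with its confidence interval.

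Describe the outcome as caspase-3 cleavage in reaggregated beta cells at 40 hours. There is no need for an additional experiment separating cell types.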